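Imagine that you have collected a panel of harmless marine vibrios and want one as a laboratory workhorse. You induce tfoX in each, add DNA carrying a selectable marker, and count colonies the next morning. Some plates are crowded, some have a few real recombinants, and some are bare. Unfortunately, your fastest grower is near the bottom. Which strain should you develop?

Repeat the assay with tfoX and qstR expressed together from one inducible operon before you discard anything or delete a nuclease. Why? The cell needs QstR as well as TfoX to take in and integrate DNA. Many strains make QstR in response to quorum sensing, and even close relatives differ in that connection. Your first ranking may therefore have buried a capable host.

Give every isolate three treatments: empty vector, tfoX, and both genes. Hold the donor constant, say 300 ng with 3 kb arms matching each strain. Then plot transformants per viable cell on a log axis, with replicates. For a bare plate, record a detection limit of one over the cells screened.

Now watch the strains that began with a few real colonies. They can climb a hundredfold or more, which would suggest that QstR was holding them back. Your best transformers will probably barely move, and the blanks may stay blank. We have too little evidence to say how often rescue works, but finding out costs you only a change of plasmid.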